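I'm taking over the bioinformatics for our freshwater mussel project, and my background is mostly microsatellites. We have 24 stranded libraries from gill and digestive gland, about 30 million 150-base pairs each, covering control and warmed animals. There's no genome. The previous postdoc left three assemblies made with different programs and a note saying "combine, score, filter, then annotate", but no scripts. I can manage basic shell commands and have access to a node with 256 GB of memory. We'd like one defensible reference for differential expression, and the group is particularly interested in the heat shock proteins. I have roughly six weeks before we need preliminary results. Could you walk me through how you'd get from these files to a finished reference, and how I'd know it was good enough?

I'd merge the assemblies with EvidentialGene, quantify with Salmon and test at gene level in DESeq2. Your node is ample. Allow a week for checks, two for the reference and one for expression, leaving two spare. Install through conda and save every command in a script.

First, trim the reads with fastp, then record each assembly's BUSCO completeness (metazoa and mollusca sets) and Salmon mapping rate as your baseline. If you can't establish that both tissues and treatments went in, add a fresh stranded Trinity assembly, allowing several days.

Give the contigs unique names, concatenate the assemblies and run EvidentialGene's tr2aacds, which scores coding sequences and removes redundancy. Keep its main and alternate transcripts, using its locus groupings as your transcript to gene table. It favours coding genes, which suits your question. Annotate with DIAMOND against Swiss-Prot and mollusc proteins, plus eggNOG-mapper. Also search a broad database and remove clear algal, bacterial and trematode sequences, since both tissues carry passengers. Keep those with no hit.

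I'd call it good enough with metazoan BUSCO completeness above about 90% and close to the best input, duplication under about 10% using one transcript per gene, and mapping around 70 to 80% or better across libraries. These are rules of thumb, and dropping noncoding contigs costs some mapping. Ignore N50. High duplication usually means separately assembled alleles, so try grouping with Corset. If merging doesn't beat the best single assembly, use that one.

Run Salmon with -l A and --gcBias, import with tximport, and check that the PCA separates tissues. Then test warming within each tissue, keeping genes with at least ten counts in as many samples as your smallest group.

Check the heat shock proteins by hand before and after filtering, because similar HSP70 copies are easily collapsed or discarded. Confirm full coding sequences and Pfam domains, build a tree with known bivalve proteins, and report indistinguishable copies as a group.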